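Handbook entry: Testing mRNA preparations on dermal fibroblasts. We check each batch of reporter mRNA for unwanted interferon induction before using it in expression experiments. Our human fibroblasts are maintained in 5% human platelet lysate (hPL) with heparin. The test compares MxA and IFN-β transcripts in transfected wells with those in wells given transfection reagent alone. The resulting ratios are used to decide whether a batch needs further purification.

A hasty reading could pass a stimulatory batch as clean. hPL can activate interferon signalling itself, and adding signal S to baseline B gives a fold change of 1 + S/B, so stimulated controls hide induction. The evidence comes from one glioblastoma line given lysate with heparin, so check our fibroblasts.

1. Split cells into hPL and heparin-free 10% fetal bovine serum (FBS). Dilution is unreliable because signalling can persist at 2.5% hPL.
2. Allow two or three passages for activation to fade. The time needed is unknown.
3. Compare unstimulated cells at equal density and assay times, adding an FBS plus heparin condition to separate heparin's contribution.
4. Measure phospho-STAT1, total STAT1, IFN-β and MxA in three independent cultures. Calculate transcript 2^(−ΔΔCt) against the FBS vehicle, because separate references erase the difference.
5. Confirm that the FBS baseline is low and stable and that added interferon and transfected poly(I:C) give responses, since unresponsive cells would pass every batch.
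6. Test batches in one FBS lot for consistency. Keep hPL if both media give equally low baselines and similar responses.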